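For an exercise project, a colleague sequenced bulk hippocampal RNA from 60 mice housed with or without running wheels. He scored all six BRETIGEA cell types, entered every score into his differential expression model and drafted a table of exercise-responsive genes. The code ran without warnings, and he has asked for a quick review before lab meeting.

A clean run proves little, since even unrelated markers yield scores. BRETIGEA's oligodendrocyte progenitor markers barely covary in aged human cortex, making five types the default there. Mouse hippocampus needs its own check.

He should obtain each type's median pairwise correlation from its top 100 markers, reading roughly 0.1 as poor and 0.4 upward as serviceable. He should then compare estimates across 100 random selections of 50 markers from the leading 500 (progenitors: 25 from 250), and refit without any type showing both weak correlations and shifting estimates.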